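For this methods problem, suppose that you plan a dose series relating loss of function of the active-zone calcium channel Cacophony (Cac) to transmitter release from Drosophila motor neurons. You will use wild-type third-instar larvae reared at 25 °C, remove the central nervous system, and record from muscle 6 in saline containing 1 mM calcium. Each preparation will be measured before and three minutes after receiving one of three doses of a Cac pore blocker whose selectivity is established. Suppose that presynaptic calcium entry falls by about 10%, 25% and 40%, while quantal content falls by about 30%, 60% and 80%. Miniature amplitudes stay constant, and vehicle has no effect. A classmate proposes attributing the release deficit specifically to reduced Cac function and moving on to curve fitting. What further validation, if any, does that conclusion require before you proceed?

The main question is whether such modest reductions in calcium entry can explain such large losses of release, or whether a second drug action is needed. Below saturation, release typically varies as roughly the third to fourth power of calcium entry.

The fractions remaining give exponents of ln(0.70)/ln(0.90) ≈ 3.4, ln(0.40)/ln(0.75) ≈ 3.2 and ln(0.20)/ln(0.60) ≈ 3.2. One ordinary value therefore accounts for all three doses, leaving no excess deficit to explain.

Reduced muscle sensitivity to glutamate could mimic a release defect, but it should shrink the miniatures, which stay constant. Rundown or a solvent effect would appear with vehicle, and neither does. Altered central drive is excluded by removal of the central nervous system. An action on other channels or on the fusion machinery conflicts with the blocker's established selectivity.

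Homeostatic compensation deserves a thought because it can develop within minutes at this junction. However, its rapid form is triggered by impaired postsynaptic receptors, of which there is no sign, and it would oppose the deficit rather than create it. Likewise, if the recordings are of voltage, nonlinear summation would compress the larger baseline responses and understate the loss, so it could not undermine the attribution.

The classmate's conclusion is sound, with high confidence, and requires no further validation. Proceed to curve fitting, expecting release to scale with Cac-mediated calcium entry to a power slightly above three over the measured range.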